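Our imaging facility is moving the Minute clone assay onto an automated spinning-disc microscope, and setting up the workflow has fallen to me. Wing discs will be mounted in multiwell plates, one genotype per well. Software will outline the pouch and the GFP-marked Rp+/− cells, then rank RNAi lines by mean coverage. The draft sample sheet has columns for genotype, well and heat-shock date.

The sheet needs a column for sex, filled in before dissection, because the software cannot be relied on to recover it from a loose disc. Male pouches carry substantially less Minute tissue than female ones. A mixed well averages to pM + (1 − p)F, with p the male fraction and M and F the two sexes' means, so my ranking could largely reflect who was picked. Better segmentation cannot fix that. Nor can an autosomal FLP, since the gap remains with it, and neutral clones would give false reassurance because they show no gap.

I will load only females and rank loser area over pouch area against female controls from the same heat shock. I will also add an apoptosis channel, extend the stacks to the basal surface, and score the dying fraction of losers in an 8 µm border band and in clone centres. Border death does not detectably differ by sex, and it helps distinguish altered killing from altered growth.

These observations come from a single laboratory, so my pilot plate will include male and female siblings in separate wells.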